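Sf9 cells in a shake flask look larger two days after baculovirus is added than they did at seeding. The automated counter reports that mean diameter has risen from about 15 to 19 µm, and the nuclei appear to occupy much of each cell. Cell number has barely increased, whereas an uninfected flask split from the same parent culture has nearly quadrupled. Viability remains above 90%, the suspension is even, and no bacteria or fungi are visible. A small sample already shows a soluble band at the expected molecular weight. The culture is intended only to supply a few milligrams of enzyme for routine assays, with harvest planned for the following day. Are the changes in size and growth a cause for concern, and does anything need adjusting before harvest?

No, this is what a well-infected Sf9 culture looks like at two days, and nothing needs adjusting. Baculovirus stops cell division and swells the nucleus as it replicates, so a 4 µm increase in diameter with a flat cell count suggests that most cells were infected early. The healthy control and soluble band are reassuring too.

Keep the same conditions and harvest tomorrow, at about 72 hours. Expect viability to start falling, often to around 70 to 85%. If it is already near the bottom of that range in the morning, harvest straight away, since further lysis brings more proteolysis.

Assuming the enzyme is intracellular, spin at 500 to 1,000 × g for 10 to 15 minutes, then either lyse cold with protease inhibitors compatible with your assay or freeze the pellet at −80 °C. Freezing it in two or three portions gives you a spare if the first purification goes badly.

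Run today's sample beside the harvest sample and some uninfected cells, and confirm the band by activity or a tag blot, since viral proteins also appear after infection. Note the virus volume, starting density and diameter as your benchmark for the next batch.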